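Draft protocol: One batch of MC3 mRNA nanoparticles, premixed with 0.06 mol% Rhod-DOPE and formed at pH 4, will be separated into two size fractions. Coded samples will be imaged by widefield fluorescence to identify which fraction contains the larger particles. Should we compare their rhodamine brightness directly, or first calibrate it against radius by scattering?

Comments: A labelled molecule is reporting on a native structure, and labels can alter their carriers. In worms, a fluorescent tag weakens the protein LIN-28 enough to hide defects caused by overproducing it. Here, Rhod-DOPE can be expected to follow volume instead of area, probably because its negative charge draws it inside with cationic MC3.

That misleads only when the answer depends on the exponent, as a radius ratio does. This protocol asks for an order. Area and volume both rise with radius, so the larger particles are brighter either way, and calibration would add nothing.

1. Image both fractions with identical settings.
2. Subtract local background from each spot.
3. Report the fraction with the higher median intensity as the larger.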